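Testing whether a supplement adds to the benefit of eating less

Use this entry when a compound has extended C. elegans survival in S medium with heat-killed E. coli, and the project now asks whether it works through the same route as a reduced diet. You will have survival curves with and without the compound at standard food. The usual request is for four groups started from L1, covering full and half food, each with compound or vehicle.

1. Rear all four groups on the ration already known to produce adults. Wash them as young adults, and only then assign food levels and treatments. This step matters most, because halving heat-killed food can arrest larvae as dauers, although live food may stand a dilution of thirtyfold or so. An apparent interaction between compound and diet could then reflect development instead of aging.

2. Hold heating temperature, heating time, storage and worm density constant, since each may move the minimum ration. If larvae were reared on live bacteria, plate a sample after washing to detect carryover.

3. If the hypothesis requires restriction from L1, run a pilot with the actual batch at 200, 100, 75, 50 and 25 percent of standard. Matched live-food cultures will show what heating contributes. The twofold margin is weakly established and may not hold for richer rations, plates or other killing methods.

4. Count the fraction of adults daily for about a week to separate delay from arrest. Test a sample of thin, dark, non-pumping larvae in 1 percent SDS, which dauers survive.

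5. Accept only rations on which nearly all larvae mature, and schedule the experiment afterward. The few that escape arrest are a biased cohort. If half food fails, dilute less, increase the baseline, or return to step 1.

6. Be wary of rescuing growth by changing the diet. Peptone at 1.25 g/L can shorten life by about a fifth, and live bacteria may metabolize the compound you are studying.

7. Verify adulthood in all four groups before counting deaths, and retest every new food batch, because its margin may differ.

8. Check that reduced food extends life in the vehicle groups before interpreting the compound's effect. A ration that permits maturation does not necessarily lengthen life, and without that benefit the comparison cannot answer the question.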